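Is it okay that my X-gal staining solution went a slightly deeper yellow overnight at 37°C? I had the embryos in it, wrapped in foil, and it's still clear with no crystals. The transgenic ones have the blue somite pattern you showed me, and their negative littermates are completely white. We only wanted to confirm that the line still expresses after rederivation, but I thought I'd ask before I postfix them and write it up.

Yes, that's fine. The yellow comes from the potassium ferricyanide and ferrocyanide mix in the stain, and it commonly deepens a little after a night at 37°C. With a clear solution, the expected somite pattern and completely white littermates, you have good evidence that the line still expresses, so go ahead and postfix.

Rinse the embryos in PBS three times for about ten minutes each, until the washes are colourless, then postfix in 4% paraformaldehyde for a few hours or overnight at 4°C. Wash them again and keep them in PBS at 4°C, or step them into 70% ethanol for longer storage. Take your photographs before the ethanol, since it shrinks them a little. A dish with a layer of 1% agarose makes them easier to position, and a transgenic and a negative littermate in the same frame make the most useful picture.

For the write-up, note the embryonic stage, the parents' IDs, the staining time and how many of the litter stained.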